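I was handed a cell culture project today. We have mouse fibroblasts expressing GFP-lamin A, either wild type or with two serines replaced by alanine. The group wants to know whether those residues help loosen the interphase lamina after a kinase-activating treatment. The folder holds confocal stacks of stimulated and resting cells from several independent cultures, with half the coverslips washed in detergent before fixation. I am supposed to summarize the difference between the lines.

My first instinct is to compare how much lamin survives the wash. But this mutant keeps many other sites, and their phosphorylation might allow ordinary extraction even if lamin no longer relocates properly. I could wrongly clear both serines. I need the unwashed coverslips as a measurement in their own right.

I will take the middle slice of each interphase nucleus, because a projection would put envelope signal over the interior. After checking that the interior is brighter than background, I will compute Q = (rim − background)/(interior − background) from mean intensities. For each independent culture, D will be mean stimulated Q divided by mean resting Q. Then I will compare D between lines, with cultures as replicates.

If wild type drops below 1 and the mutant stays nearer 1, the serines contribute, even with matching extraction. Added detergent resistance would suggest a stronger defect.

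I am borrowing this logic from sparse evidence in worm gonads, so I must first see whether stimulation lowers Q in our wild-type cells. Either way, I cannot claim anything about stiffness.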